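When a signal is missing, how much can you say is missing with it? Cell biologists use the protein antithrombin to detect a certain sulfate modification on cell-surface sugars. Deleting one enzyme can abolish its binding while leaving most of the modification in place, in arrangements that antithrombin never recognised.

Or consider people who confirm B cell vesicles by blotting for the marker CD63. Cultures stimulated only with interleukin-4 release vesicles on which it isn't reliably detected, and nobody knows why. Good preparations can be discarded. In both cases, one recognisable subtype has been allowed to speak for all the rest.

That brings me to your proposal.

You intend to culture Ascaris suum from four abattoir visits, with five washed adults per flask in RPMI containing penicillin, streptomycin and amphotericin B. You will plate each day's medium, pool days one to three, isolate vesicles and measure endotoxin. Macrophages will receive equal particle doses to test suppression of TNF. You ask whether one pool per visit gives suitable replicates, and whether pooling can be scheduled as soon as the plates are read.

Your schedule lets the readily detected bacteria speak for all bacteria, so any others will be waved through. A blank plate is like lost antithrombin binding, and endotoxin is a marker that, like CD63, isn't always on show. Mycoplasma evades both checks. It could pad your particle doses and stimulate macrophages through TLR2, distorting the suppression by an unknown amount. Four pools might simply repeat that bias four times.

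Here, unlike in my examples, you must also get rid of what is hidden. Mycoplasma can come through washing and your three drugs, and vesicle isolation won't reliably remove it. Allow four hours on collection day for four 15-minute and three one-hour washes containing 10 µg/mL ciprofloxacin alongside the other drugs, and keep 5 µg/mL in every medium change. One pool per visit is a sensible replicate, but put a mycoplasma assay on the calendar for each daily harvest, and combine only those that clear both it and the plate.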